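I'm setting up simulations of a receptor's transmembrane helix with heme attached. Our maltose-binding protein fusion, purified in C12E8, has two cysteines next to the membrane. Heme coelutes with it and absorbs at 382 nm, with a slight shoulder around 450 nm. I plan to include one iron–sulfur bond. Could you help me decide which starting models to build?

Most people would first model each cysteine as the sole ligand. However, detergent can remove a second ligand while leaving heme attached, so both models could be wrong. Your shoulder hints at this.

Before building anything, solubilize membranes in fresh 1% Triton X-100, purify in 0.1%, and compare with a parallel C12E8 preparation against matching blanks. If bands appear near 370 and 450 nm, test cysteine mutants in that detergent and include two-thiolate models, both within and between subunits. The effect is sparsely documented, and neither preparation establishes native coordination.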